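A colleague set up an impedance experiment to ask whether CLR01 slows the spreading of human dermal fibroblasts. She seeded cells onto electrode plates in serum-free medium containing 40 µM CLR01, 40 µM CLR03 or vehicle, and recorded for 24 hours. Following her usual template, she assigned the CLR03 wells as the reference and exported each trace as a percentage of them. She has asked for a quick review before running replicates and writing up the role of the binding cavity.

The reference wells held 40 µM CLR03 for a day without serum, which may be more than fibroblasts tolerate. In foreskin fibroblasts, this control can impair viability above 16.7 µM, even though CLR01 is tolerated at 50 µM. Impedance depends on attached, healthy cells, so damage would shrink the denominator of every exported trace.

With r as CLR01's signal relative to vehicle and v as the fraction of cells remaining in CLR03, she is plotting approximately r/v. If r were 0.7 and v were 0.8, a 30% reduction would appear as about 12%. Were v below r, CLR01 would seem to promote spreading.

She should replot both compounds against vehicle, then do the following before replicating.

1. Most importantly, she should establish CLR03's tolerated range alongside CLR01's. A series of 3, 8, 15, 20, 30 and 40 µM would do, with the same seeding procedure, density, medium and duration. It needs MTT and nuclear counts, because impedance alone cannot separate poor spreading from cell loss.
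2. She should derive a separate top dose for each from a prespecified standard, such as 90% of vehicle viability.
3. She should record equal-dose pairs inside both ranges, perhaps at 8 and 15 µM, and base any claim about the cavity on those.
4. She can retain 40 µM CLR01, referenced to vehicle and accompanied by viability measurements. CLR03 at 15 µM does not control for it, so an effect unique to 40 µM leaves the cavity's role open.
5. She should verify that CLR03 tracks vehicle in impedance and final cell count, and reduce it if both are low. Scaling by count cannot repair abnormal spreading in survivors, and adding serum risks suppressing CLR01.

Support for the 16.7 µM figure is limited, and dermal cells may differ. If her titration clears CLR03 at 40 µM, the original pairing stands for this batch and these conditions.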